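A genome dataset with almost no gaps is easily mistaken for an unbiased one. Yet if it was made by dropping every position that could not be read in nearly all individuals, much real variation has gone. Variable positions fail most often, so the population looks more uniform than it is.

A faint band on a protein blot can deceive as well. When worms are ground up without detergent, the spin that removes debris also removes membranes. A protein that shifts onto membranes in a mutant seems to dwindle, although the animal has just as much.

In each case, tidying up disposes of a particular kind of evidence.

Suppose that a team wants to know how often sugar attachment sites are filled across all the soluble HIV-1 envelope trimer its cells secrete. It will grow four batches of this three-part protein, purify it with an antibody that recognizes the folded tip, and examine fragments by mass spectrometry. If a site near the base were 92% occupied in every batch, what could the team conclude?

Here too, a gate stands between the sample and the instrument, and traits that travel with admission will seem commoner than they are. Trimers that the antibody misses are the dropped positions and the discarded membranes. If they carry fewer sugars, the team would underestimate vacancy four times over. Its 92% would describe only the captured protein.

Antibodies that depend on shape or sugars can indeed inflate occupancy, by around 20 percentage points or more, at sites nowhere near their binding spot. Missing sugars may accompany folding defects, but that is unproven, and the evidence covers little ground.

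To describe all secreted trimer, the team should give the protein a purification tag and split at least two independent harvests. One portion goes over the antibody. The other is captured by its tag, then passed through a size-exclusion column to isolate trimers. After identical analysis, the tag-purified portion supplies the number to report.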